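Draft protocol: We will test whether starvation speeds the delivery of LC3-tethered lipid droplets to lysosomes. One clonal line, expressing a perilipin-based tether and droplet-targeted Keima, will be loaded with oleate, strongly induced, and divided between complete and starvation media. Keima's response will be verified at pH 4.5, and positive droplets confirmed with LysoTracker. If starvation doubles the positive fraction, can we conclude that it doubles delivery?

Comments: The familiar objection that perilipin domains promote fat storage does not separate these groups, since both come from one induced culture.

More important is that the treatments can influence both the event and its detection. A signal that needs a further cellular step will rise or fall with that step, even when the event is unchanged. Sugar can lower the carbon dioxide released from soil organic matter, for example, possibly because microbes change what they respire while decomposition continues.

In this protocol the further step is acidification. Forced lipid loading probably weakens it, whereas starvation stimulates it as well as autophagy. Starvation could therefore reveal droplets that had already arrived, and you would credit it with delivering them.

A doubling would establish only a larger acidified fraction. Keima can undercount droplets in lipid-loaded lysosomes, and neither check addresses this: the clamp imposes acidity, and LysoTracker depends on it. Please add these steps and validate them in your line.

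1. In each medium, identify droplets enclosed by tagged LAMP1 in three dimensions, dropping the LysoTracker requirement.
2. Using one cutoff, measure the positive fractions of enclosed (s), free (b) and all (p) droplets.
3. Compare (p − b)/(s − b) between media, or enclosure counts if s is close to b.
4. Measure surface LAMP1 and triglyceride release over about six hours, using serum-free versions of both media. If cargo is exported, describe the images as residence and make no claim about total delivery.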